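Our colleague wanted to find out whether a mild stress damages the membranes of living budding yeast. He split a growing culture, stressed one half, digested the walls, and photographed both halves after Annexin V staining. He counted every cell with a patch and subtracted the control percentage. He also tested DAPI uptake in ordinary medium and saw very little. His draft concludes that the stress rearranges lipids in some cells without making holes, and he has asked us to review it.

Patches in such images have two sources. Wounds expose phosphatidylserine, but so do the bud scars carried by about half of a growing population. His subtraction overlooks new wounds on already stained mothers and assumes that stress leaves their proportion unchanged. Meanwhile, calcium-dependent repair appears to shut most holes before much DAPI enters. His conclusion therefore does not follow, and without a scar marker his photographs cannot be rescored. We recommend this repeat.

1. Grow fresh stressed and mock cultures, reserving undigested cells for the dye test.
2. Digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature. Tune the time so that the probe gets in while scars stay recognizable.
3. Label for 20 minutes with red Annexin V, then with Calcofluor white, and capture both channels from top to bottom.
4. Judge each patch by the chitin beneath it, which is the decisive step. Leave out patches on rings, which are scars. Include those on spots, where chitin has gathered at wounds.
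5. For each culture, compute 100 × (cells with at least one non-scar patch) / (all cells scored). Record lysed and uniformly stained cells separately.
6. Verify that mock patches fall mainly on rings and added patches on chitin spots. This matters because support for scar staining is limited and comes from enzyme-treated cells.
7. Hold undigested cells in DAPI medium for 15 minutes with no addition, stress, 20 mM EGTA, or both. If wounds normally reseal, expect a few positives with stress alone and many more once EGTA binds the calcium, while EGTA alone stays low. Pkc1-GFP gathering locally at the cortex would strengthen the case.

The revised draft should describe the result as the fraction exposing phosphatidylserine outside scars. It should not present the EGTA figure as the normal wounding rate, because chelation may make cells more vulnerable.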